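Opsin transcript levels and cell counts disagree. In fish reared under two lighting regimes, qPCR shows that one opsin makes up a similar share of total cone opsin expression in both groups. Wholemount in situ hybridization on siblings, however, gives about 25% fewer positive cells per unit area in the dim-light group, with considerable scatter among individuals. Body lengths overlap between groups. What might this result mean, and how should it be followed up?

Both results could be right, because they measure different things. qPCR gives that opsin's share of expression, whereas cells per unit area also depends on how tightly all the cones are packed and how many survive processing. I'd consider these explanations in order:

- Overall cone density may be lower. Larger eyes or less tissue shrinkage spread cones out, even at the same body length. Compare lens diameter, retinal area and total cone density.
- Cones may have been lost or weakly labelled during hybridization. That could explain the scatter, and the group difference if dim-light retinas were more fragile or processed separately. Look for empty or unlabelled positions in the mosaic, process both groups together and count blind.
- The difference may be sampling noise. Density varies strongly across the retina, so compare matched regions and calculate a confidence interval using fish as replicates, accounting for tank.
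- Fewer cells may each make more transcript, or other opsins may have fallen too. Normalize each opsin to stable reference genes, sampling at the same time of day.

First, recount labelled and total cones in the same intact fields of your existing mounts, using DIC. An unchanged labelled fraction points to packing or cone loss. To separate them, count the relevant cone type in fixed, unhybridized retinas from both groups. If the gap disappears, suspect processing. If it persists, integrating density over retinal area tells you whether cones are fewer or just farther apart.

If the fraction really falls, use one eye for qPCR and the other for multiplex HCR in new fish from replicate tanks, which can reveal opsin switching, coexpression and changes in signal per cell.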